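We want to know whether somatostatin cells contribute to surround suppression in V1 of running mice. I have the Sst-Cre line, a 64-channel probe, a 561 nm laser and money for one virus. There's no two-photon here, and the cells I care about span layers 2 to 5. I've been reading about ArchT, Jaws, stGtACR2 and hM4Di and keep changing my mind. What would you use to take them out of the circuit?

I'd use Cre-dependent ArchT. It matches your 561 nm laser and lets you interleave light and control trials within a running bout.

- Inject AAV-FLEX-ArchT-GFP (serotype 5 or 9, around 2 to 5 × 10¹² vg/mL), about 150 nL each at 250 and 550 µm deep, and wait three to four weeks.
- Place a 400 µm fiber over the recording site. Start near 1 mW and stop at the first clear rise in spontaneous firing, going toward 10 to 15 mW only as needed, since heating alters firing.
- Compare light-off firing, burstiness and visual responses before titration, afterward and at the end. Excessive disinhibition may leave cortex persistently bursty, compromising control trials too, though this varies between labs and may not apply to ArchT in V1. If activity stays altered, use less light in a fresh mouse.
- Center gratings of about 5 to 60 degrees on the receptive fields. Illuminate half the trials for the one-second stimulus, ramping off over 200 ms to limit rebound.
- Compare size tuning at matched running speeds. A contribution predicts proportionally greater increases for large gratings than for the preferred size.
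- Shield the eyes from the laser and repeat in opsin-negative mice.

Layer 5 gets the least light, so look for rapidly suppressed units there in your first mouse. If the effect is only superficial, try a tapered fiber.

Jaws would be better for depth if you had a red laser. stGtACR2 silences more strongly but needs blue light. hM4Di reaches every layer, but lasts hours, confounding the comparison with changes in running and arousal.

Keep a nearby unused site in reserve by injecting two locations about 500 µm apart.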